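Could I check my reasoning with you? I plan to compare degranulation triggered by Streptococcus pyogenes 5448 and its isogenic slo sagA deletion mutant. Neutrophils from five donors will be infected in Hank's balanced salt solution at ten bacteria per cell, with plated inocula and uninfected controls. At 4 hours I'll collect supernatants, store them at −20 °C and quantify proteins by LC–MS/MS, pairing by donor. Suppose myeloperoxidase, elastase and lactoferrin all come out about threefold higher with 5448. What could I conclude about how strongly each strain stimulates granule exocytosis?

You couldn't tell which strain stimulates more exocytosis, only that more granule protein ends up outside the cells with 5448. Your mutant lacks streptolysins O and S, both of which damage neutrophil membranes. After four hours at ten bacteria per cell, I'd expect substantially more lysis with the wild type, and that alone could give a threefold rise in all three proteins. The toxins may trigger real degranulation too, but donor pairing and uninfected controls won't separate the two.

Look for cytosolic proteins such as LDH and GAPDH in your spectra, since a parallel rise would indicate leakage. To compare exocytosis, I'd measure surface CD63 and CD66b on membrane-intact cells at roughly 15–60 minutes.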